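A biochemist would naturally assume that cell lysate used to make a protein does nothing else to it. But its enzymes can add phosphates, hastening the protein's conversion to a protected form in a later degradation assay. In general, an active environment can modify the very thing being studied.

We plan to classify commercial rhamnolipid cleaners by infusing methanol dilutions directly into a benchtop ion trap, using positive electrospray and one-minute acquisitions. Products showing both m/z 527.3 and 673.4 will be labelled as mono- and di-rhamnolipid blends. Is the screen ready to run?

Here too, an energetic step is trusted to leave structures alone, although such steps can create extra forms.

| Protein assay | Cleaner screen |
|---|---|
| Lysate | Ion source |
| Newly made protein | Mono-rhamnolipid |
| Added phosphate | Possibly added rhamnose |
| Degradable fraction underestimated | Single type mislabelled as a blend |

The phosphates can be removed before the assay, but a change during detection can't be undone beforehand.

In LC-MS, electrospray can apparently add rhamnose as well as remove it, so the heavier ion need not be the parent. Suspect this on your trap, and infuse each pure standard at sample concentration to check. Infusion provides no retention evidence, so confirm apparent blends on a C18 gradient that resolves the standards. Require two peaks, and treat a weak di-rhamnolipid signal exactly coeluting with the mono-rhamnolipid as a suspected artifact.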